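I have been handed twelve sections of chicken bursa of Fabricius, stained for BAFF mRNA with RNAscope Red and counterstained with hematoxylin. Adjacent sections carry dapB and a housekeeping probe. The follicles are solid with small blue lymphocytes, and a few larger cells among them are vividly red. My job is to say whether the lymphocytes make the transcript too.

My answer depends on whether a blue cell is really empty. These lymphocytes are nearly all nucleus, and hematoxylin could cover a few red dots while leaving heavily labeled cells obvious. With transmitted light alone, I would probably undercount them.

Fortunately, the red deposit fluoresces, so these slides will do. I will photograph each field in brightfield and again through a TRITC/Cy3 filter, then draw cell outlines on the first picture and count dots on the second. Anything diffuse or also visible in green is suspect as autofluorescence.

The dapB section needs identical settings, and I will choose cutoffs that fewer than 1% of its cells pass. I will write "not detected" only for cells below those cutoffs in fluorescence, provided the housekeeping probe worked.

The evidence for this masking is qualitative and comes from mouse marrow, so I should check it in bursa. Dividing the lymphocytes positive only in fluorescence by all fluorescence-positive lymphocytes will tell me what share brightfield missed.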